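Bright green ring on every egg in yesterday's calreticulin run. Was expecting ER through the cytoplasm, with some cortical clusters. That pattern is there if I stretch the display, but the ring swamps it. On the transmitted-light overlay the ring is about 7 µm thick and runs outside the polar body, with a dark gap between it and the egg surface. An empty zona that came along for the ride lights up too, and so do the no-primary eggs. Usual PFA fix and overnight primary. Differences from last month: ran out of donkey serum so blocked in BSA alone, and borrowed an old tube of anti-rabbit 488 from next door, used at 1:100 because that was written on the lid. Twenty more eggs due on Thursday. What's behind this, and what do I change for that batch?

That ring is the zona pellucida binding the borrowed secondary. Its position and the empty zona identify the structure, and the no-primary eggs clear the calreticulin antibody. Too much secondary, possibly aggregated with age, is the likeliest cause, with the missing serum contributing.

For Thursday:

1. Go back to last month's secondary, or a fresh cross-adsorbed one, at about 1:500. If you must use the borrowed tube, try 1:500 to 1:1000. Spin it at top speed for 10 minutes in the cold and pipette from the top.
2. Block for an hour in BSA plus 5% serum from the secondary's host. Check the label, as the borrowed one may be goat.
3. Wash three or four times for 15 minutes with 0.1% Tween 20.
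4. Keep three or four eggs as no-primary controls.

If you have spare fixed eggs, compare the secondaries without primary beforehand. Should the ring persist, remove the zonae before fixation with acid Tyrode's, moving the eggs into medium as soon as the zona dissolves, usually within a minute. They will be stickier afterwards.

Yesterday's images are probably still usable for the ER pattern, since the gap lets you mask out the zona, but don't compare their intensities with last month's.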